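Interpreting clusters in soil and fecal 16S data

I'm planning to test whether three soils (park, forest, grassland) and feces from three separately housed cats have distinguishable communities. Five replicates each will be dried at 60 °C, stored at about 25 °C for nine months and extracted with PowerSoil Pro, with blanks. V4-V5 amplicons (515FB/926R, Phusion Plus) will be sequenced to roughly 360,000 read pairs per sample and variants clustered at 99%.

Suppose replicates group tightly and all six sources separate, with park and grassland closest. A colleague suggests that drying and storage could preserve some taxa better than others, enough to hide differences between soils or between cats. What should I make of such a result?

Drying at 60 °C and nine months at room temperature can shift relative abundances. Some organisms may grow briefly while a sample warms and dries, and DNA in spores or tough cells may persist better than DNA in fragile ones. Once the material is dry, however, growth and enzymatic decay largely stop, and a V4-V5 amplicon needs only about 400 intact bases, whether the cell survived or not.

For your colleague's concern to change the conclusion, those shifts would have to erase enough distinguishing taxa to make sources overlap. In the result you describe, all six separate, including the three cats and the two closest soils. Any differences that were lost would mean that the fresh communities differed in further ways. Shared processing is also unlikely to create six reproducible groups from indistinguishable starting communities, and the tight replicates show that handling added little scatter relative to the differences between sources.

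Park and grassland being closest is ecologically reasonable if both are grass-dominated, although the exact distances and proportions describe the dried material. The replicates characterize these particular sites and animals.

With unremarkable blanks, take the result at face value: the three soils and the feces of the three cats have distinguishable communities, with park and grassland the most similar as measured. Drying and storage did not hide the differences you set out to detect.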